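Cells react to being prepared, and their reaction is easily recorded as their nature. Today's reading gave me an example. People withdraw serum to quiet the background before measuring receptor activity, but starved cells can also lose their own growth factor, FGF2. That is probably why their self-stimulation disappears, although added FGF2 still works. The preparation removes the state under study.

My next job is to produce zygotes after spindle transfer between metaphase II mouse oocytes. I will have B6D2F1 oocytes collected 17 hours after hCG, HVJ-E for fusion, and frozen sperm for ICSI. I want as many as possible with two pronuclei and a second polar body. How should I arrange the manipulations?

I too need a cell to hold its state through rough preparation, and any delay lets a provoked response run further. Aspiration and fusion are my starvation step, and metaphase arrest is what I could lose. ICSI-only controls would look fine, much as added FGF2 does, and I might decide that reconstructed oocytes are inherently less fertile.

Transfer can indeed activate mouse oocytes, even with HVJ-E, probably by admitting calcium. A recovery hour then lets some reach anaphase without sperm. Starvation can be skipped, whereas transfer can only be moved. The analogy couldn't tell me that injecting first is tolerated, but it can keep fertilization near control levels.

So I'll inject each intact recipient away from its spindle and put it directly into 2.5 µM cytochalasin B for 5–10 minutes. I'll remove its spindle, dip half the donor karyoplast in HVJ-E for 40–60 seconds, press it against the recipient membrane for 3–5 minutes, and wash well after fusion. Because other labs' results are mixed, I'll compare both orders within sessions at matched oocyte age.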